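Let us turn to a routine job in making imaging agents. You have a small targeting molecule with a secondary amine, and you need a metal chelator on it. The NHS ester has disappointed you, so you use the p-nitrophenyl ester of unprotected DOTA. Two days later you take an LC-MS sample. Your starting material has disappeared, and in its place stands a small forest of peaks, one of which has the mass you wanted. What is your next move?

Several trees in that forest may be your own product, with as many as three p-nitrophenyl groups hanging from its chelator, and those groups fall off when warmed. Head straight for the column, as instinct tells you to, and you will carefully separate your compound from more of your compound.

So learn the pattern. Take the mass of your amine, add 386.18, and count upwards in three jumps of 121.02, looking towards the late end of the chromatogram. Do you find any of those heavier masses? Then put the reaction at 70 degrees Celsius and stir for three hours, ahead of any evaporation or acid, because you want the base there. Measure again. Watch for the late peaks draining into the product peak, and then do your HPLC.

How much will you gain? That has not been pinned down, and your own before-and-after traces are the best guide. If you find no such masses, leave the heat off. You would not expect them with tris-tert-butyl-protected DOTA anyway. Never do this to an antibody, and if you doubt that your molecule can stand warm base, risk only an aliquot.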